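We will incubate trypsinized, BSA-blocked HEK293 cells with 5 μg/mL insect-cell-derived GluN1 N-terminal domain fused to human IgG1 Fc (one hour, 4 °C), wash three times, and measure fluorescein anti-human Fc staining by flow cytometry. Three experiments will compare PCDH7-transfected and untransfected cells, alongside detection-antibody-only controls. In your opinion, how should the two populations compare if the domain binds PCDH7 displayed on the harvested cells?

Binding should make PCDH7-transfected cells more fluorescent than untransfected cells. Capture through Fc or general stickiness could mimic this, and antibody-only controls would not detect it. However, HEK293 cells lack conventional Fcγ receptors, PCDH7 is not a recognised Fc-binding protein, and ordinary background is shared by both populations. BSA blocking, three washes and a probe concentration of roughly tens of nanomolar make a large nonspecific difference unlikely. Fc alone would formally confirm specificity, but the prediction holds. Expect a rightward shift, or a bright subpopulation if only some cells express PCDH7, with untransfected cells staining weakly and antibody-only controls remaining near baseline.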